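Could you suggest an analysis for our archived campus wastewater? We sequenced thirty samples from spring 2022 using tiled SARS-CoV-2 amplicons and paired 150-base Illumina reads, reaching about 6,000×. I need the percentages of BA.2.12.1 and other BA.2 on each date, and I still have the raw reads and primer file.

Fit individual haplotypes with WEPP, and total them by lineage afterward. Your campus's BA.2 genomes may carry mutations absent from their barcode but present in the child's, which can skew a barcode fit even at 6,000× without widening its bootstrap intervals.

Supply your reads, primer file, reference and an unpruned, lineage-labeled mutation-annotated tree covering that spring. Sum the resulting proportions into BA.2.12.1 and other BA.2, with aliased descendants included and no overlap. Report the two separately only if no set of indistinguishable haplotypes spans them.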